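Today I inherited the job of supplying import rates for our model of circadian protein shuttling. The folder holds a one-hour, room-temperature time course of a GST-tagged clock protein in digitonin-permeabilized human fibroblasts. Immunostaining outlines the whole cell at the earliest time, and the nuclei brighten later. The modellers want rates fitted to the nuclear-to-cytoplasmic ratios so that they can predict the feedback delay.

Those washed cells should have little cytoplasmic cargo. Protein stuck to remnants would depress the ratios and distort the predicted delay. I'll redo the series with 0.01% Triton X-100 present during transport, since it can limit sticking while nuclei still fill. My backup is a full 1% BSA.

This is not established for our cells, so I'll compare both against plain buffer. I'll also test for leakage instead of presuming it: without further permeabilization, PARP antibody should leave the one-hour nuclei dark and label a 0.25% Triton control. Then I can fit rates.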